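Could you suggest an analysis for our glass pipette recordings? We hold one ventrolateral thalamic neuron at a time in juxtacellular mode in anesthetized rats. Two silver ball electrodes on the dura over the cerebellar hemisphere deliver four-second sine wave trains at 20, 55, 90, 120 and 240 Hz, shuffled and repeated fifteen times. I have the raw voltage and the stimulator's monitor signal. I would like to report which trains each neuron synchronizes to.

Build the analysis to detect two preferred phases per cycle as well as one. Your electrodes drive folded cortex, where oppositely oriented Purkinje cells probably respond to opposite current directions. A thalamic neuron downstream can then fire in two clusters half a cycle apart. These cancel in the phase-locking value (PLV), pairwise phase consistency and Rayleigh test, even with perfect unit isolation.

1. Clean the voltage by subtracting a moving average of the artifact over neighboring cycles. A notch at the stimulus frequency leaves harmonics. Check that spikes look alike throughout the cycle, because losing them at both current extremes creates false clusters.
2. Read each spike's phase θ from the monitor signal. Pool the repeats and draw five histograms per neuron, since its pattern can change with frequency.
3. For each histogram, calculate PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|, and base your verdict on whichever is higher. This step matters most. Doubling sends clusters at 40° and 220° to the same 80°, so they reinforce each other.
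4. With N independent spikes, the higher score passes 2.3/√N by chance about 1% of the time. You are testing five frequencies, so start with the stricter 4.2/√N and see whether moving it changes your conclusions.
5. Rescore the same spikes against false periods unrelated to the stimulus or its harmonics. If bursting inflates these scores, raise the threshold.
6. Describe a significant response as bimodal only when PLV2 is the higher score. One narrow cluster raises both.
7. Report both scores and the bimodal share against frequency. Keep the curves separate, because PLV2 penalizes timing scatter more heavily.
8. Follow each cluster's unwrapped phase across frequencies, adding intermediate ones if unwrapping is ambiguous. The slope in radians per hertz, divided by 2π, should imply a delay of roughly 5 ms.

I would expect paired clusters mostly at 90 and 120 Hz, but that range may shift in your preparation, so let the histograms decide. Their shape alone will not establish a neuron's wiring.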